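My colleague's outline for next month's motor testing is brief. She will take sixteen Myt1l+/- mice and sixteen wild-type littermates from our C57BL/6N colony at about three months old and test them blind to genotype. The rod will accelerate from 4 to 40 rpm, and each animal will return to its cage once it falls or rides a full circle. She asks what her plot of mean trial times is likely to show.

Leave each mouse on until it falls or reaches 300 seconds, logging its first passive rotation, its finishing time and its number of turns. A mouse that never rotates gets its finishing time in both columns.

As outlined, the plot should show similar groups and miss a real phenotype. These heterozygotes start rotating at about the usual time, but ride fewer turns and drop earlier. Plotting only falls would reveal the deficit while tempting readers to assume incoordination. Plot both times, and reserve any explanation until you have examined weight, grip and beam walking.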